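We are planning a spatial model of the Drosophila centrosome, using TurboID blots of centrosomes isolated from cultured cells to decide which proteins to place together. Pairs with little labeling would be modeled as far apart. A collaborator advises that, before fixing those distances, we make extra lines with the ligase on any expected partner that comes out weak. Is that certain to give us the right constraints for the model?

Without those lines, your model could push true neighbors apart. In isolated Dictyostelium centrosomes, BirA* on CDK5RAP2 labels γ-tubulin only faintly, whereas BirA* on γ-tubulin labels CDK5RAP2 strongly. The γ-tubulin fusion is itself faint, so even carrying the enzyme does not ensure a strong band.

So yes, the advice is sound, and it works for that pair. It is not guaranteed for fly proteins with TurboID, and both directions can miss a neighbor. It can give you additional supported pairs, but it cannot certify that two proteins are far apart.

1. Accept every partner clearly labeled above a ligase-only control by a correctly localized bait. These pairs need no extra line.
2. Fuse TurboID to each expected partner that is weak or absent. Keeping the enzyme the same makes the lines easier to compare.
3. Check by microscopy that each new fusion reaches the centrosome.
4. Run centrosomes from both lines beside the ligase-only control. Probe with streptavidin for labeling and with antibodies for the positions of both proteins.
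5. Retain any correctly localized fusion that labels neighbors. A fusion commonly gives the strongest band in its lane, but do not make that a requirement.
6. Accept the pair if that fusion labels the original bait above background, in a band you can distinguish from its own.
7. If it labels only other proteins, mark the pair as unconfirmed and examine it by another method, such as super-resolution microscopy.
8. If nothing rises above background, check expression, ligase activity and biotin supply before using that line.

The most important change is in how you feed the model. Do not convert band intensities into distances. Give a pair a proximity constraint when either direction supports it, and leave unconfirmed pairs unconstrained.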